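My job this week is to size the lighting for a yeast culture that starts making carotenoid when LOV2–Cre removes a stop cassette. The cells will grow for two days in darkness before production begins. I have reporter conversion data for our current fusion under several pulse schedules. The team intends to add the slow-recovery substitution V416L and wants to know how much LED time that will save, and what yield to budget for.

Both estimates depend on the mutant still being a switch. Scaling the parent's data by a published lifetime assumes an unchanged baseline, but I should expect more dark activity, since recovery mutations often weaken caging. Two days of irreversible excision could leave much of the culture producing early.

I will ask for several slow candidates and grow each beside the parent for the full two days at process temperature, then compare lit and unlit samples. After measuring maximal conversion, I will list the dark fraction separately from induction, (light − dark)/(ceiling − dark). Leaky or unresponsive candidates are out.

For the rest, I will compare 10- and 60-second pulse periods at 10–50% illumination. A slower variant should gain most on the parent across long gaps. Only that measured gain goes into the budget, because it may be far below the isolated domain's.

The warning rests on one fusion and reports elsewhere are mixed, so our dark cultures will settle it. Until then, I will size the lights for the parent.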